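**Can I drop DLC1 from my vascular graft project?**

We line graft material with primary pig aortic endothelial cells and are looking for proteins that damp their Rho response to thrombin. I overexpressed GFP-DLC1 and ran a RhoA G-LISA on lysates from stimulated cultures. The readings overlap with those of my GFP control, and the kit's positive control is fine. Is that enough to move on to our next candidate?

**Best answer:** Keep it for now. DLC1 can shut down Rho activation on the underside of endothelial cells with no drop in total RhoA-GTP. Pull-downs miss this, and G-LISA probably does too, since it also pools the entire cell. Direct evidence for G-LISA is lacking, and the imaging evidence is limited, so pilot the following in your pig cells.

Grow them at one density on fibronectin-coated coverslips, expressing low levels of the active-Rho sensor dT-2xrGBD plus GFP, DLC1 or catalytically dead DLC1. The sensor reports by moving to the membrane, so you need total internal reflection fluorescence (TIRF) microscopy, with steady focus and angle.

Film 3 minutes of baseline and 12 minutes with thrombin, at six frames per minute. For each footprint, calculate F(t)/F0, the background-subtracted mean intensity over its baseline average. Compare groups at 2 minutes in at least three separate experiments. Watch for shrinking footprints, and run vehicle and inert membrane marker controls.

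If only wild-type DLC1 prevents the rise, it belongs on your shortlist despite the plate readings.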